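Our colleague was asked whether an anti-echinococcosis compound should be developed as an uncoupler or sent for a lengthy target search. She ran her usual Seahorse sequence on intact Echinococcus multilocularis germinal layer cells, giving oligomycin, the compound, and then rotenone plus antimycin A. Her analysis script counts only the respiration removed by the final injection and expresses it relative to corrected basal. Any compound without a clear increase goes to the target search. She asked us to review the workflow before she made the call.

This rule could send a real uncoupler into a needless target search. It assumes the final injection stops mitochondrial respiration, as it does in mammalian cells, where roughly a quarter of basal consumption remains. In germinal layer cells, essentially all of it can remain, although FCCP still stimulates and depolarizes their mitochondria. Her script would then discard the compound's effect and divide by a corrected basal near zero.

She should make the decision as follows.

1. Test the inhibitors against vehicle, confirming their activity on mammalian cells. This matters because only one laboratory has described the insensitivity, and its cause is unknown. A clear lower plateau would justify her correction. No response means removing the injection, the subtraction and the requirement for reversal.
2. Seed about 100 µg of cell protein per adhesive-coated well in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
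3. Titrate FCCP between 0.05 and 1.6 µM, looking for a peak around 0.4–0.5 µM. Titrate the compound independently, as it may need several times more.
4. Measure baseline, add oligomycin to 1.5 µM, and deliver compound, FCCP or matched DMSO to different wells.
5. Score each well as **(rate just after delivery − rate just before)/rate just before**, checking that the denominator stands well clear of cell-free background. Her existing raw traces can be rescored this way.
6. Complete at least three independent experiments with both controls on every plate, and state the concentration behind each score.
7. Expose more cells to compound, initially at 10 µM, or to either control for an hour. Stain with 0.1 µM TMRE for 30 minutes, wash, and measure integrated fluorescence divided by area for about 30 aggregates per condition.

If oxygen consumption rises and fluorescence falls relative to DMSO, she has grounds to pursue the compound as an uncoupler. Normal-looking mitochondria in electron micrographs would not overturn that.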